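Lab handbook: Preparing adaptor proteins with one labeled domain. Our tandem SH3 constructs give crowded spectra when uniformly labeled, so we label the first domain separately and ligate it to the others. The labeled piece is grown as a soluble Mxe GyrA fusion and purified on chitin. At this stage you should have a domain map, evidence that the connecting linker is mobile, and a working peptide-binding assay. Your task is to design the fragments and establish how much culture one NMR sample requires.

Budget with this relation: yield = fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated. The first step below matters most.

1. **Place glycine immediately before the intein.** Use a native one where possible, or substitute one if the linker allows, and build a second junction too. Cleavage tables steer you toward Lys, Arg and Gln, but at 25–37 °C these often shed close to half the fragment inside the bacteria as unligatable acid. Glycine typically preserves about 90% and still releases ample thioester.

2. **Measure survival without isotope.** Other groups have had uneven results with glycine, so every construct needs checking. Express for about six hours at 25 °C. Omit thiols from the gel sample, since they cause cleavage themselves. Divide each band's signal by its mass, then take free intein over the sum of free intein and fusion as the fraction lost. If it is high, relocate the junction or test 18 °C. Compare intact fusion per liter, because cooling depresses expression.

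3. **Bind without thiols, then cleave generously.** Glycine needs time and concentrated thiol, so allow at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. Examine the resin for remaining fusion, and verify the thioester by its extra 124 Da.

4. **Examine the cysteine fragment.** Ssp DnaB fusions cleave unpredictably during growth, sometimes entirely. Unmasking the cysteine with a protease avoids this.

5. **Rehearse the ligation before purchasing label.** The rate depends on concentration, so approach 1 mM if solubility permits, and save unreacted material for a repeat. For homodimers, square the efficiency, since both chains must react.

6. **Repeat the binding assay.** The junction usually carries a mutation that could affect function.

When soluble fragments persistently ligate badly, consider split-intein trans-splicing in vitro, which works at lower concentrations but changes several linker residues. The glycine default covers only this intein and flexible junctions.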